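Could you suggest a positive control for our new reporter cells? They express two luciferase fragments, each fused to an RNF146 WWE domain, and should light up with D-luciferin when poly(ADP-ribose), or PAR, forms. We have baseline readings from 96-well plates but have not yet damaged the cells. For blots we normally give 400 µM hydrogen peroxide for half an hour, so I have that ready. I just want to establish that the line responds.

Light from this kind of reporter rises with peroxide only over a low, narrow range. After 30 minutes, expect an increase from about 12.5 to 50 µM and suppression beyond that, even while PAR persists. Your blot dose could therefore make good cells look unresponsive. Oxidative interference with luciferase is suspected but unproven.

Run twofold dilutions from 200 down to about 3 µM, plus vehicle, with about eight wells each. The window comes from one osteosarcoma line, so yours may differ. If you have room for only one dose, take 50 µM, or 25 µM for extra margin. Alongside, treat matched cells carrying the nonbinding WWE mutation R163A on the N-terminal fragment.

After 30 minutes, change to medium containing 150 µg/mL D-luciferin, wait four minutes, and read. Divide each line's treated mean by its own vehicle mean. A sensor increase with a flat mutant indicates PAR, whereas a drop in both indicates interference. Adopt a dose on the rising part of the curve as your routine control.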